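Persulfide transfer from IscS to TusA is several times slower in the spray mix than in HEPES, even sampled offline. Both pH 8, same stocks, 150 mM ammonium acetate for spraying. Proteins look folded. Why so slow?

Most likely the ammonium acetate, which inhibits IscS even when it stays folded with PLP bound. Offline sampling rules out the spray. If you start with cysteine, I would first suspect slower loading of IscS, perhaps through acetate competing with substrate, though the mechanism is unproven. Try 200 mM ammonium formate, pH 8.0, alongside HEPES, since recovery may be partial and the transfer to TusA may respond differently. Failing that, more cysteine or 50 mM ammonium acetate may help.

The second candidate is the real pH. Ammonium acetate, like formate, buffers weakly at 8, loses ammonia and is easily acidified by cysteine hydrochloride or TCEP, leaving less TusA thiolate to accept sulfur. Measure the finished mixture, neutralize the stocks and keep tubes capped. Third, if your HEPES has little salt, the higher ionic strength may weaken IscS binding to TusA, which less salt or more protein would help.

If it is still slow after checking pH, preload IscS with cysteine, desalt it without reductant and follow a single transfer to TusA in each buffer. Equal rates put the problem in loading, while a persisting gap puts it in binding or transfer. Then add 150 mM sodium acetate, ammonium chloride or sodium chloride to HEPES to separate acetate, ammonium and ionic strength. Keep reductant identical throughout, as DTT and TCEP strip persulfides.

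If nothing restores the rate, react in HEPES, quench aliquots in acid and measure the 32 Da shift by prompt LC-MS.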